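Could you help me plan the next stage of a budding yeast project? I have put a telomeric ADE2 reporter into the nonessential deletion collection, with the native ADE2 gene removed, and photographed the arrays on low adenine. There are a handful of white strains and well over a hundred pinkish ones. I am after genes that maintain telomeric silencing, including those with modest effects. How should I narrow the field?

Before choosing, repin the whole collection on medium without adenine, including wild type and a known mild mutant. Once those two separate, grade growth as strong, intermediate, barely raised or wild type. Follow up everything in the first two grades, whatever your photographs show, and save no slots for pinks. Colour should catch severe defects, but intermediate shades tend to bring in many poor candidates. This advice comes from fission yeast centromeres, so check it at your telomere by comparing the fraction of known silencing genes in each growth and colour grade.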